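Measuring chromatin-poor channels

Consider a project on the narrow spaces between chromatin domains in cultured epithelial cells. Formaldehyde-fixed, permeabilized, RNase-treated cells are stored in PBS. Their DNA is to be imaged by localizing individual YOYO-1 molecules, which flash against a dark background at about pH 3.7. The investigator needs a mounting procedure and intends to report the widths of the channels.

Fixed nuclei remain sensitive to how quickly their pH falls. Direct transfer to water at pH 3.6 can cost about 40% of their volume in ten minutes, even though low salt suggests swelling. Channel widths would then describe a contracted specimen. Slow acidification preserves dimensions better and gives more localizations with less background.

Stain with about 12 nM YOYO-1 for 45–60 minutes and wash. Seal the sample in newly prepared PBS containing 10% glucose, 0.5 mg/ml glucose oxidase and 40 µg/ml catalase. Gluconic acid must accumulate on the specimen, so do not use aged mixture. Allow three to five hours, monitoring a parallel preparation as it approaches pH 3.7. Record at 1–2 kW/cm² near 490 nm when about a fifth of the fluorescence remains and flashes are isolated.

The shrinkage estimate comes from few cells of one line. Check your own by comparing volumes and EdU-labeled focus spacing in confocal stacks of the same nuclei before and afterward. Such checks cannot certify the narrowest channels.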